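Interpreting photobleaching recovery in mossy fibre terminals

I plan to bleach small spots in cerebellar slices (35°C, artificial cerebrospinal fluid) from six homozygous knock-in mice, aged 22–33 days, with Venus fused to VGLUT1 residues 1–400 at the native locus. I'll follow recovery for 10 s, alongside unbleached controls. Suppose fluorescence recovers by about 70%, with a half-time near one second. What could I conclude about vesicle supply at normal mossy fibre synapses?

If clean recovery curves gave you the wrong answer, the likeliest cause would be that the fluorescence wasn't on normal vesicles. Unbleached controls reveal drift and imaging losses, but they carry the same construct and cannot test this.

Venus on full-length VGLUT1 would worry me little. However, VGLUT1 has about 560 residues and twelve membrane-spanning helices. Stopping at residue 400 removes the last few helices and the entire cytoplasmic tail, including its endocytic sorting and endophilin-binding motifs. That protein almost certainly cannot transport glutamate, and will probably misfold and be retained in the endoplasmic reticulum or degraded. Whatever reaches the terminals could recover by diffusing within reticulum or plasma membrane, mimicking vesicle movement.

Your homozygotes also have no intact copy. VGLUT2 may sustain transmission in many mossy fibres, but it cannot correct the reporter's location, and losing VGLUT1 can itself alter vesicle pools. Functional nulls tend to fail around weaning, so healthy animals at 22–33 days would make me question the construct description.

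As described, you could conclude only that about 70% of the fusion protein exchanges with a half-time near one second in mutant tissue, which would not establish normal vesicle supply. Check the allele sequence first. If it is truncated, switch to a full-length VGLUT1–Venus knock-in and confirm vesicular localisation and wild-type-like transmission during trains. Recovery would then report vesicle mobility, although estimating supply to release sites would still need physiological measurements or modelling.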